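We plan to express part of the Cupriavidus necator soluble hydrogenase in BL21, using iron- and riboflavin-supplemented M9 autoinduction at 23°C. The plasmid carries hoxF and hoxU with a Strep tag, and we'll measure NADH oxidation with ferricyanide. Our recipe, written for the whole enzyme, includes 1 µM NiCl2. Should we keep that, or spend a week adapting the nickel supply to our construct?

Best answer: You are reusing a metal dose with a different protein, which can cost activity because the best dose doesn't always carry over. Among complete [NiFe]-hydrogenases with their own HypA and HypB, the autoinduced soluble enzyme needs only 1 µM nickel and may suffer at 25–100 µM, whereas the IPTG-induced regulatory enzyme can improve up to 100 µM. Reports conflict for unknown reasons, so anyone making those should check that whole range.

For nickel supply to limit maturation, however, the product must have a nickel site. That site lies in HoxH, which you aren't expressing. HoxF and HoxU form the diaphorase module, which uses flavin and iron-sulfur clusters, and your ferricyanide assay requires no hydrogen splitting. There is no nickel loading to improve. Keep the recipe as written, and go ahead with the preparation.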